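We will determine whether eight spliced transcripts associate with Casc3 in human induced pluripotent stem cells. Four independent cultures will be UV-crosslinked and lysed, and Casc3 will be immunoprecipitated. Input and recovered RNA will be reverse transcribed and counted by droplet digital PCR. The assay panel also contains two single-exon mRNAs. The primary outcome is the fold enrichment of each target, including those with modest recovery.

Enrichment will be calculated per amplicon as the fraction of input copies recovered with anti-Casc3 divided by the fraction recovered in a parallel, matched IgG precipitation. Single-exon mRNAs will be analyzed as a low-binding comparison group. This class crosslinks to Casc3 and eIF4A3 above control, so using it as background could conceal modest binding, however accurately copies are counted. Because evidence across laboratories is mixed, the bias may be negligible for our two transcripts. Each will be designated negative only if its recovery approximates IgG and is insensitive to confirmed Casc3 depletion.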